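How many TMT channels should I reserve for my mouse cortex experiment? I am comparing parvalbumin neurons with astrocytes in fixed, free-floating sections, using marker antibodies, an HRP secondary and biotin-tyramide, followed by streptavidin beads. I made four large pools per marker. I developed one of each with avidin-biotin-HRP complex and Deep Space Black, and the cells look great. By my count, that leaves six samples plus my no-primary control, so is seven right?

The usual habit is to write off the developed pools, assuming that avidin blocks capture and precipitate spoils extraction. That costs you a quarter of your replicates for interference that appears slight at most after hot SDS lysis. Standard error goes as 1/√n, so yours would be about 15% larger. Reserve nine channels.

Give every pool, black or not, the same treatment in its own tube. Sonicate in 4% SDS with 1% deoxycholate and 50 mM triethylammonium bicarbonate, then give it a full hour at 99 °C. This probably wrecks the avidin while leaving biotin attached to your proteins. Clear the lysates, match protein amounts, reduce, alkylate and dilute to 2% SDS. Then bind, wash, digest on the beads and randomize your tags.

Afterward, look at a PCA plot and a clustered heatmap, where each black pool should join its own marker. Also see whether its raw total and protein ratios stray further than the unstained pools do from one another. If they consistently do, adjust for staining or remove those pools.

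Do run those checks, because the evidence is narrow and doesn't cover other chromogens, permanent mounting, gentler lysis or tiny inputs.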